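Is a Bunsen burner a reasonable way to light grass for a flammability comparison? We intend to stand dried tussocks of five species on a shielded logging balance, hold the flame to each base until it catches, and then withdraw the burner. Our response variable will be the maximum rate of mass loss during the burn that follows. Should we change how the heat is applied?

**Best answer:** Your burner is fine. The arrangement needs changing when people want ignition delays from a 500 W epiradiator, where grass placed on the disc is informally observed to light instantly. They recover a measurable wait by raising the leaves 1 cm on wire mesh.

Your response variable comes entirely from the burning after ignition, so a tussock that catches straight away loses you nothing. Apply the same flame at the same position each time, log the mass, and take the steepest sustained decline after the burner is withdrawn. Go ahead and light them directly.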